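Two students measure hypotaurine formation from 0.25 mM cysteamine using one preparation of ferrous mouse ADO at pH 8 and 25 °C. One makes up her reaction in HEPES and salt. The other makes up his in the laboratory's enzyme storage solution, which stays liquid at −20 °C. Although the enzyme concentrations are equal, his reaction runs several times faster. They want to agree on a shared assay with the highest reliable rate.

**1. Which ingredient should they check first, and why?**

They should look up the storage solution's glycerol content, since such solutions are often half glycerol. At 55%, it makes mouse ADO about seven times as efficient with dilute cysteamine, seemingly by promoting productive chelation of the iron through thiolate and amine. Standardizing on the simpler buffer would discard that advantage.

**2. How should they prepare the shared assay?**

Each milliliter needs 688 µL of 80% glycerol by volume, less any supplied with the enzyme, plus 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, ADO and fresh cysteamine complete the volume, with substrate going in last. They should mix well and maintain gentle aeration. Low percentages offer little benefit, and thickening alone is not the cause, as sucrose, PEG-200 and BSA are inhibitory.

**3. How can they verify their choice?**

The effect is not widely replicated, so they should measure initial rates at 0, 40 and 55%, giving each its own hypotaurine calibration and enzyme-free control. Both should then use whichever performs best. Behavior above 55% is unknown.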